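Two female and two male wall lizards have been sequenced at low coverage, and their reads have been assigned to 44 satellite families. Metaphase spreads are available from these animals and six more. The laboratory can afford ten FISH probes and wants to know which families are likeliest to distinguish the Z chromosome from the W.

Start with where the reads originate. For any family, a female contributes her autosomal amount plus one Z and one W, while a male contributes his autosomal amount plus two Zs. After library-size normalization, R ≈ (A_female + Z + W) / (A_male + 2Z).

Three consequences follow. If A is 100Z in both sexes, ninefold enrichment on W yields only 110/102, or 1.08. Moving an array to another arm leaves R unchanged. And a large autosomal array carried by one female can produce the highest R, with megabases of excess.

At least five probes should therefore be picked without consulting R. Take families sex-linked in relatives, then those sharing a supercluster with ribosomal DNA, then tandem families of both top and moderate abundance (about 0.1–0.25%).

For the others, use R ≥ 2, no male reads or R < 0.75, working downward in abundance in each direction. Keep rare, strongly female-biased families, which may lie only on W.

This allocation rests on limited evidence, so compare signal locations across all ten lizards.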